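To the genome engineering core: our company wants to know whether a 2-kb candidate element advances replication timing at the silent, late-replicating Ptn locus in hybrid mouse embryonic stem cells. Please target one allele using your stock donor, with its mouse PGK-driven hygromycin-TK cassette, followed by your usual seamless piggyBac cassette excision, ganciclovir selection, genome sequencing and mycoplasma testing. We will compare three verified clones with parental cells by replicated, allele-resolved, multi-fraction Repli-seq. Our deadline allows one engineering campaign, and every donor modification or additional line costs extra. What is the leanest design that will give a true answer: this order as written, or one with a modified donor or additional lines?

Repli-seq records how reads from each Ptn allele are distributed across S phase. Attributing a shift to the candidate requires that the insert be the only relevant difference between the targeted chromosome and the same chromosome in parental cells.

The strongest competing cause is the PGK cassette, since transcription in a late domain can itself advance replication. Here, however, it is removed before measurement, and seamless excision leaves no promoter or recombination site. A chromatin memory of its activity is conceivable, but would have to persist through the many divisions of subcloning and expansion. That is too remote to justify buying a line with only the cassette inserted and excised.

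Ganciclovir resistance could arise without excision, through silencing of TK or loss of the targeted allele, and an excised transposon could reintegrate. Genome sequencing distinguishes these outcomes from the intended edit, with the hybrid's variants exposing loss of heterozygosity. Silencing might also reduce the recovery of hygromycin-resistant colonies, but this affects yield without biasing the verified genotype.

The two haplotypes may naturally replicate at different times, which the parental comparison measures. Clones may differ in growth or sorting, which the untargeted homologue controls within each sample. Three clones with replicates guard against a sporadic shift, and multiple fractions resolve modest advances that an early-to-late ratio could miss. Finally, adding 2 kb changes spacing very little in a domain hundreds of kilobases long, so a neutral insert would contribute little to deciding whether this element works at this site.

Place the order as written, with the stock donor and no additional lines. The planned excision, sequencing and allele-resolved comparison make it very likely to give a true answer about whether the element advances replication at Ptn.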